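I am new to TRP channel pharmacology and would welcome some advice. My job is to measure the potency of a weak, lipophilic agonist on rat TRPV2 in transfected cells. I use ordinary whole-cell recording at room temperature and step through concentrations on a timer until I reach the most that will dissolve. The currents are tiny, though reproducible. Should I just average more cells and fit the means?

Traces like yours arise when a weak agonist opens a few channels slowly and the timer moves on before the response is complete. Averaging reduces noise but preserves that bias. Even heat-sensitized channels can be too sluggish at room temperature, so change both their history and the recording temperature.

Use a fresh coverslip for every cell and calcium-free solutions. Before adding any agonist, hold at −70 mV and deliver a single 5 °C/s ramp to about 60 °C, confirming activation around 55 °C. Then settle at 42 °C, below the heat threshold, for everything that follows.

Monitor current with voltage ramps, establish a baseline, and raise the concentration only when the response stops growing. After baseline subtraction, fit I = Imax/[1 + (EC50/c)^h], with c as concentration and h as slope, independently at −100 and +100 mV. Heat your vehicle and untransfected controls identically.

Call the result an apparent EC50 for heat-primed channels at 42 °C, and withhold it if the curve is still climbing steeply. That temperature is a working choice with little evidence behind it, so check settling in a pilot.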